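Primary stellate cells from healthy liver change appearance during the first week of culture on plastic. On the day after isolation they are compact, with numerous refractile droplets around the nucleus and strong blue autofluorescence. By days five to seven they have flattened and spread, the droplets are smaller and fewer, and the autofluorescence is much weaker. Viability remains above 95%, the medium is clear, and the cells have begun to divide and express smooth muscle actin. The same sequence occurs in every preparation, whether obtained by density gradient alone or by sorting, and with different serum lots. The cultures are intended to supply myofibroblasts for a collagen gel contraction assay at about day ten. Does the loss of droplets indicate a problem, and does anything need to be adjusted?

No, this is normal activation, and nothing needs adjusting. Stellate cells on stiff plastic lose their vitamin A droplets, and with them the blue autofluorescence, as they become the myofibroblasts you want. Day ten should suit the assay.

1. Keep feeding every two to three days, and split at about 80% confluence if needed.
2. A good starting point is 100,000 cells in 0.5 mL of neutralised collagen I at 1 to 1.5 mg/mL, in 24-well plates. Let the gels set for an hour at 37°C.
3. If testing agonists, reduce serum overnight first, because serum itself drives contraction. Include cell-free gels and a positive control such as 10 nM endothelin-1.
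4. Release the edges fully, since sticking distorts the area, and photograph at 0, 6 and 24 hours.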